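How much a compartment holds depends on what leaves as well as what arrives.

At a repaired DNA break in yeast, new histones arrive bearing an acetyl mark. Yet the mark may never rise there, probably because enzymes promptly erase it, so real deposition goes unseen.

Similarly, brain immune cells fed tau protein can stain more faintly with an antibody that promotes clearance, probably because they digest tau faster. In neither case does the amount reveal the flow.

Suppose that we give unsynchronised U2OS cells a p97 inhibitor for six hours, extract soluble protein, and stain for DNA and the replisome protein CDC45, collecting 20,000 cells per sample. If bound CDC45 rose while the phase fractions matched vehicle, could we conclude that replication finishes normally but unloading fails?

This argument treats a head count as a speed, although equal reductions in entry and exit preserve the count.

| Amount | Entry | Exit |
|---|---|---|
| Acetyl mark | Deposition | Erasure |
| Cellular tau | Uptake | Digestion |
| S-phase cells | Starting replication | Finishing it |

Stalled forks also hold CDC45, so the conclusion would overstate the unloading defect. Six hours of p97 inhibition in fact appears to halt all phases at once, leaving a normal profile of barely moving cells.

To test progress:

- Give 10 µM EdU for 20–30 minutes before the drug, and harvest a baseline dish.
- Wash, treat, and measure the labelled cells' DNA at three and six hours, and when controls finish replicating.
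- Take excess G2 CDC45 as support for failed unloading only if treated cells keep pace and a final EdU pulse, in separate dishes, shows normal synthesis.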